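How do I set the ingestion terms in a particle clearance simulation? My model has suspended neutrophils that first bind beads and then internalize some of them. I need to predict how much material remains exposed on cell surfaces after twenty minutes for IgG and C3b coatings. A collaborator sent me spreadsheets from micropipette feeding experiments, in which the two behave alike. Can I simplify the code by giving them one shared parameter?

A shared parameter would probably underestimate exposed C3b beads. Pipette feeding can hide their poorer internalization in suspension, and no general correction factor exists. Use those spreadsheets for mechanics only.

Ask for fluorescent beads shaken with cells for twenty minutes, at equal opsonin densities below the uptake plateau. You need background-subtracted means over all neutrophils with external fluorescence quenched (Q) and unquenched (U), plus the fraction of free-bead signal surviving quenching (r). Fit each coating separately to its internalized fraction, (Q/U − r)/(1 − r). One minus that is the exposed share of cell-associated material.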